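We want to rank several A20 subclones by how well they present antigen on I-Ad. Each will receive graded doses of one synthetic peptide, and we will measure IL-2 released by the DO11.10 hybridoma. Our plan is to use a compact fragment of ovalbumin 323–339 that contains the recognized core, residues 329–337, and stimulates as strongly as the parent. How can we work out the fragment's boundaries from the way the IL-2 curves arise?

An IL-2 curve reflects the peptide's survival in culture, its loading and persistence on I-Ad, and its recognition by T cells. Preserving the canonical backbone contacts, which extend to P-2, addresses only part of that chain. The boundary must therefore follow from the curve's midpoint and plateau.

Take the native flank's half-maximal dose as D and its plateau as M.

1. Starting at P-2, residue 327, gives roughly 7D and two-thirds of M. Something further upstream is needed.
2. Adding glycines at P-4 and P-3 gives M again, but a midpoint of 3D to 4D. Length thus restores the plateau, while full potency requires one or both native residues.
3. Starting with native P-4 preserves full activity although the overlapping 327–335 register survives. Removing that register is therefore unnecessary.

This reasoning holds whether the flank stabilizes binding or resists proteases, which remains an open question.

With P1 at residue n, the start is n − 4, here 329 − 4 = 325. Rank the subclones using unsubstituted 325–337 with an amidated C-terminus.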